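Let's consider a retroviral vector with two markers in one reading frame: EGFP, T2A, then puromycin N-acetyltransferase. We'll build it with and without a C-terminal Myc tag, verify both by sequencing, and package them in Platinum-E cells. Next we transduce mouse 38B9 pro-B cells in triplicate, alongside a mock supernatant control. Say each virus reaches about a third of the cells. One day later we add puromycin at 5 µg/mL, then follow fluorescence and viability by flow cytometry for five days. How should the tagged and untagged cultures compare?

Ribosomal skipping at T2A releases EGFP and puromycin N-acetyltransferase as largely separate proteins. A tag on the enzyme should therefore have little effect on fluorescence, and both cultures should start with up to about a third of their cells green.

The tag could nevertheless change the amount of enzyme. The native C-terminus, ending in Arg-Lys-Pro-Gly-Ala, resembles a C-terminal degradation signal, which a Myc extension could mask. To change the selection, however, turnover would have to leave untagged cells with too little enzyme to detoxify the drug. The enzyme is catalytic, and its untagged form routinely supports selection downstream of 2A peptides. Its degradation would also spare the EGFP already released. Conversely, the enzyme tolerates C-terminal extensions, so inactivation by Myc is unlikely.

Selection at one day is somewhat early, and 5 µg/mL is a firm dose for lymphoid cells. Some late or weak expressers may die, but rapidly dividing pro-B cells integrate and express retroviral vectors promptly. This should reduce the initial yield without preventing outgrowth.

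The tagged and untagged cultures should thus behave much alike. Overall viability should fall over the first one to two days as the untransduced majority dies, then recover as resistant cells expand. EGFP-positive cells should rise to roughly 90% or more of live cells within two to three days and remain there through day five, with similar brightness in both cultures. Mock cells should stay nonfluorescent and die. Similar selection would show that both constructs supply enough enzyme, though not necessarily equal amounts.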